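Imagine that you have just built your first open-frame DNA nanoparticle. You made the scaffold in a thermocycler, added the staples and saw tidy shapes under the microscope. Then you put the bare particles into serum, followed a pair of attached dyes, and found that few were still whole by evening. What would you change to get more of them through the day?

Remake the scaffold with just 15–20% of each nucleotide in its α-thio form. That should take you from roughly one survivor in four to one in two after ten hours. Why stop there, when your polymerase will accept half? Because the strand still has to fold. Around 35% it starts to struggle, and at 50% you get malformed particles that nucleases readily destroy. Pouring in staples is unlikely to save them. The evidence covers only one shape, so image yours beside an unmodified batch, and let folding and serum survival decide.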